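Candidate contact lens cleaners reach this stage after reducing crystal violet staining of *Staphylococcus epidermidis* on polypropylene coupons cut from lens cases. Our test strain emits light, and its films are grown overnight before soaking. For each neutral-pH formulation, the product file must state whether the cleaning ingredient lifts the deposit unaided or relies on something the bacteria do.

1. Prepare 0.5–10% (w/v) sodium azide in assay medium. The range runs high because preservative levels can leave films active, making a cleaner seem to work unaided. Weigh this potentially lethal powder in a fume hood.
2. Follow light from dosed and undosed coupons every 15 minutes overnight. Pick the gentlest exposure that keeps emission at background. Roughly 6% for 2 hours suits *Salmonella*, but it is unverified here.
3. Pretreat coupons, then apply cleaner or vehicle, each with azide retained or removed. Removal reveals whether any block is reversible.
4. Watch duplicate coupons for returning light, since renewed activity under azide invalidates the comparison.
5. Wash and stain after 2 and 4 hours. Washing matters because acid releases toxic hydrazoic acid from azide.
6. Report 100 × cleaner absorbance / corresponding vehicle absorbance, both blanked. Check azide alone and equimolar sodium chloride so that biomass loss or salt stress cannot mislead you.
7. Record likely bacterial involvement if cleaning stops and then recovers on washout. Cleaning of dark films suggests unaided action, while no cleaning in either arm settles nothing.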